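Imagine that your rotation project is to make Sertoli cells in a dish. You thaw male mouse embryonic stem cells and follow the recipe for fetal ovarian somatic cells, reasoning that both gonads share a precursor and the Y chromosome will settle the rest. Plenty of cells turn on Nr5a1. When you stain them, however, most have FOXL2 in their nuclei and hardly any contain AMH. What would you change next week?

In this culture, XY cells take the ovarian path unless you inhibit WNT. So, on day 4, add the WNT inhibitor IWR1 at 20 μM. The familiar 2 μM is tenfold below the dose known to work. Keep BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, preferably with 10% KnockOut Serum Replacement. Yes, BMP favors the ovary in embryos, but here it belongs to gonadal induction, and functional Sertoli-like cells form in its presence. Extra FGF9 cannot replace the inhibitor. Wait until about day 8, then stain again, expecting more AMH and less FOXL2.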